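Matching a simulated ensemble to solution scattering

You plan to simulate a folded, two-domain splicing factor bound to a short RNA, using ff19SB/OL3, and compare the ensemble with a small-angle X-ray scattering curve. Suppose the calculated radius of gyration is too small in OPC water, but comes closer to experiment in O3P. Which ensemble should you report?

Diagnosis: Fixed-charge water can leave complexes too compact, but expansion may mean unraveling. Polarizable O3P with ff19SB/OL3 disorganizes some RNA-bound proteins within hundreds of nanoseconds, starting from long loops and termini, and this can masquerade as fuller sampling.

Check: Follow native protein, interface and RNA contacts throughout, against matched ff14SB/OL3 replicas in SPC/E. Include OPC, which disrupts some intricate RNA folds and at least one protein-RNA interface in microsecond runs. Persistent, repeated losses missing from the reference indicate probable damage, so look at those regions.

Action: Report a fixed-charge ensemble with intact contacts, and state the remaining mismatch in size.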